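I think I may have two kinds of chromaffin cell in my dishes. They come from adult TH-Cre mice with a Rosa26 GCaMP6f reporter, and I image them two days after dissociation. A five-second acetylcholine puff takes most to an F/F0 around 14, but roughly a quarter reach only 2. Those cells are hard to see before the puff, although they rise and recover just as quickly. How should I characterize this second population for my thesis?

Suspect weak GCaMP expression before proposing a second cell type. Faint cells with normal timing fit that explanation, and TH-Cre labeling can be uneven even with a Rosa26 reporter. High resting calcium would tend to make the cells brighter.

Dividing by F0 probably fails here because cellular autofluorescence, A, stays in the baseline beside resting indicator fluorescence, G. A true fold change R then appears as 1 + (R − 1) × G/(G + A), which approaches 1 as G shrinks.

First, plot peak ratio against background-subtracted resting brightness at identical settings. Confirm that the faint cells have matching rise times and half-widths, and look for extra noise and bleaching. Next, stain for GFP and tyrosine hydroxylase, and measure A in reporter-negative cells. These checks matter because the evidence for this explanation is thin.

In the thesis, give separate counts, amplitudes and kinetics for cells with high and low basal GCaMP fluorescence, without claiming reduced calcium entry. For future cultures, consider Sox10-Cre for more uniform labeling, and verify it in several mice.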